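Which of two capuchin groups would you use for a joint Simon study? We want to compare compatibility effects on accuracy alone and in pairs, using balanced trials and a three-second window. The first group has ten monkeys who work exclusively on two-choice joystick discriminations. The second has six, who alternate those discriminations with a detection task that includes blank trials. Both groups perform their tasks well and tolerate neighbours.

Before counting animals, I would ask whether each group has the behaviour that your control takes for granted. Half of its trials are passed by leaving the apparatus alone. Subjects for whom every trial has always demanded an answer may go on supplying one, and a contrast calculated from that habit is empty however large the sample.

Your ten could push on all solo trials, landing at 50% whether the stimulus side is compatible or not. Any effect in pairs would seem to depend on company, and the extra animals would only make you more confident of it. The six already let blank trials pass, so they are the better prospect.

I would take the second group, because a zero solo effect can be manufactured by constant responding. Experience differs among labs, and restraint may not transfer between tasks, so verify it with your actual stimuli. Each monkey should respond much more often on go than on no-go trials, both alone and paired. For any that doesn't, put the stimuli in the centre and reward correct stillness as well as correct pushes. Raise the waiting time from one second to three, moving up whenever two successive 40-trial blocks reach 80%. The same training could bring in the larger group later. Open each test day with a refresher requiring eight correct out of ten, and be prepared to find a compatibility effect in monkeys working by themselves.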